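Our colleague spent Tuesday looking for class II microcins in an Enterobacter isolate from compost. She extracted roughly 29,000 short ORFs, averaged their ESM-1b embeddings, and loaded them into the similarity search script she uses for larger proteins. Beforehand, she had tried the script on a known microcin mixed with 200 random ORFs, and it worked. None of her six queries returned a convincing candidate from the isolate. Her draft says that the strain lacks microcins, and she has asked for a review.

The conclusion is premature, because her script scores by cosine similarity. Against a full genome, cosine can leave a real microcin off every query's shortlist, so six empty lists offer little reassurance. It ignores vector length, which might carry useful information, although that explanation is untested. Her trial also had too few competing ORFs to expose the problem.

She should repeat the work as follows.

First, she should make sure the ORFs cover all six frames at 30–150 residues, without depending on a gene caller. Both ORFs and full-length queries need residue-averaged ESM-1b vectors with no scaling. If the script saved unit-length vectors, she must regenerate them, since Euclidean distance on those would return her original ranking.

The decisive change is to compute Manhattan distance, d = Σ|qᵢ − xᵢ|, between each query q and ORF x, and sort upward. Euclidean distance on the raw vectors should do about as well.

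Next, she should replace the small trial with an entire genome containing a known microcin. With self-matches removed, the other known members should retrieve it within five places. Support for these distances is narrow and other groups have had mixed outcomes, so she needs to see this work herself. Any alternative metric or standardization must do at least as well on that test.

She can then plot the 50 nearest distances for each query and pick ORFs that several queries put in the top two, clear of the remainder. Many may be false positives. Good candidates have a double-glycine-type leader of 15–18 residues, hydrophobic residues at −4, −7 and −12 from the cleavage site, and about 12–26% glycine. A peptidase-containing ABC exporter and a membrane fusion protein nearby strengthen the case.

Finally, she should search for that exporter independently, since its presence would hint at an overlooked gene. The draft may say "not detected" only after the revised pipeline passes its control.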